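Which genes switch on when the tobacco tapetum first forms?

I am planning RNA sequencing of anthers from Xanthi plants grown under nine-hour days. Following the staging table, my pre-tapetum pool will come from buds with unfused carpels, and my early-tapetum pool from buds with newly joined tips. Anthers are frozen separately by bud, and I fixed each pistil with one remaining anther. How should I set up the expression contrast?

Best answer: Rebuild the pools first. Under short days, the inner tapetum appears about two days before carpel fusion, so your baseline probably already expresses some genes you want, which would shrink their fold changes.

Section each bud's fixed material. Score fusion, inner tapetum and outer tapetum separately, then order the buds by pistil length. Contrast replicated pools having no tapetum with pools having only the inner layer. You may need younger buds whose carpels are barely arching. The timing is thinly documented, so let your sections decide which tubes go together.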